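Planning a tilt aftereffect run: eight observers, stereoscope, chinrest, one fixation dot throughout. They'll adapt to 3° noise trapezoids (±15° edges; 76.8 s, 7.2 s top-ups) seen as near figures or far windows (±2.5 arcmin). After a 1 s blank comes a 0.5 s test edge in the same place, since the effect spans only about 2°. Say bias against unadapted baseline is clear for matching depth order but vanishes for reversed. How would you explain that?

Because the aftereffect is local, I'd first consider whether reversing depth order shifts gaze and moves the test off the adapted retina. Abolishing an effect spanning about 2° would need a systematic shift of roughly a degree or more, specifically on reversed trials. With a continuous fixation dot and chinrest, errors should be roughly a few tenths of a degree and similar across conditions. The 5 arcmin disparity change is also far too small for vergence to do it.

Could you simply be adapting cells tuned to a surface's disparity? That might contribute, but ordinary disparity tuning is broad enough that surfaces 5 arcmin apart should share substantial adaptation. I'd expect some reduction from that, rather than complete loss.

I'd therefore explain your result as orientation adaptation in neurons selective for the edge's depth order, most naturally for which side owns the border. A near trapezoid owns its edge, whereas a window's edge belongs to the surround. Reversal leaves position and orientation unchanged but recruits a largely unadapted population, so the bias disappears. This fits border-ownership and stereo-edge coding of the kind found in V2, although your experiment wouldn't itself locate the cortical area.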